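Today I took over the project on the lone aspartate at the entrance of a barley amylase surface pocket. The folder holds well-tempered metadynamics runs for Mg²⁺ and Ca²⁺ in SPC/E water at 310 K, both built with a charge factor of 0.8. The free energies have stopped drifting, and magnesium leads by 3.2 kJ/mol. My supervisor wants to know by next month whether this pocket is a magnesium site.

First I must match each ion's acetate affinity to experiment, giving each its own factor. Calcium can bind too feebly at 0.8 even when magnesium behaves well, and that alone could explain this entire lead.

I will leave magnesium at 0.80, move calcium to 0.85, rescale their partners accordingly, and check neutrality. If either standard free energy misses the measured range, I will retune it. Then I can redo the pocket. Unless its preference stands well above acetate's, I won't call it selective. Even then it remains a prediction, because these factors lack protein validation.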